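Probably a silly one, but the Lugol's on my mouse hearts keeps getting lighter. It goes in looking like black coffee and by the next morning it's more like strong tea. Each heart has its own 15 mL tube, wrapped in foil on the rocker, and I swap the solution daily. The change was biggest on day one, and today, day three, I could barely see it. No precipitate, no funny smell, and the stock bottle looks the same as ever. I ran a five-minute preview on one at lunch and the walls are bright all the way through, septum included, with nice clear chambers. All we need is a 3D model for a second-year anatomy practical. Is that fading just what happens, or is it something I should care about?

That fading is normal. The tissue is pulling iodine out of solution, so the colour drops most on day one and less as the heart approaches saturation.

With the walls and septum bright throughout, your previewed heart is ready, and any others of similar size should be too. Stop staining now, since extra days mostly add shrinkage. Rinse briefly, blot the liquid out of the chambers, and scan each heart held snugly in a sealed tube so it doesn't move or dry out.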